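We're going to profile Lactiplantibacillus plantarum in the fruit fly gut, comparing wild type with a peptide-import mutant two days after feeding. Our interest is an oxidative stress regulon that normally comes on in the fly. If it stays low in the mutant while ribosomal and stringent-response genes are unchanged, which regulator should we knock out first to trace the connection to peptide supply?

What stands out is that your mutant has impaired nutrient uptake and your readout requires switching genes on in a host. Such a mutant can lose induction broadly while its ribosomal and stringent-response transcripts look ordinary. That is known from bacteria inside macrophages and is not established in flies, so test yours before choosing a knockout.

Introduce an inducible fluorescent reporter unrelated to peptides or oxidative stress into both strains, and show that it works in culture. Give inducer or vehicle to separate groups of flies soon after colonization and at two days. The two-day group is essential, because an early response says little about the bacteria you sequence. Stain all bacteria in the dissected guts, calculate the fraction expressing the reporter, and compare strains at each time.

If wild type stays dark or the mutant never lights up, sort out the assay first. If only the mutant goes from responsive to silent, treat the low regulon as part of a general failure. If both respond at two days, go on to gut conditions and the regulon's known regulator.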